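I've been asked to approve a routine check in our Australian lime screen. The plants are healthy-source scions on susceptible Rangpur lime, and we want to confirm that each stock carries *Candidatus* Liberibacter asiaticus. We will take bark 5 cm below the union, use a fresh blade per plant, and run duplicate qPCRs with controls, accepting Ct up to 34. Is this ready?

Carryover on tools is the obvious worry, and fresh blades dispose of it.

Bark from a grafted plant does make me pause, because joined compartments can borrow each other's signals. In neurons, labelling new protein only in cell bodies can light up distant axons, possibly through transport. Similarly, scion stems on infected stocks can read positive with negative leaves and no transmission, probably through import, so their Ct can't justify a susceptible call.

That mistake requires sampling the receiving partner and crediting it with the supplier's bacteria. We are cutting below the union, in the susceptible supplier itself, and asking only whether it carries the organism. Bark qPCR is the normal test for that. Infected rootstock bark often reads Ct 28–33, so the cutoff suits it too. I'll approve the plan unchanged and count stocks at 34 or below as confirmed.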